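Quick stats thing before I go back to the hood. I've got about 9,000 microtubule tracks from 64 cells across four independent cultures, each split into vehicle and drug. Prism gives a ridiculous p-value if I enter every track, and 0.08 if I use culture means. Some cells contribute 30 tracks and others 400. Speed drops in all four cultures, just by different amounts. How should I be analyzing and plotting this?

Use a paired analysis of the culture means, with n = 4. Tracks within a cell, and cells within a culture, aren't independent, so the tiny p-value from 9,000 tracks is misleading. Check whether your 0.08 came from an unpaired test, because pairing can help considerably when baseline speeds differ between cultures.

1. Summarize each cell by its mean track speed, or the median if speeds are strongly skewed. This stops a cell with 400 tracks from outweighing one with 30.
2. Average those cell values within each culture and condition, giving eight numbers.
3. Enter them in a Prism Column table with one row per culture and columns for vehicle and drug. I'd run a two-tailed ratio paired t test, since drug effects on speed are often proportional. An ordinary paired test suits an expected absolute drop, but choose before comparing p-values. Skip Wilcoxon, which cannot go below 0.125 two-tailed with four pairs.
4. Make a SuperPlot, showing the 64 cells as small, pale dots colored by culture. Overlay the eight means as large symbols, with a line joining each pair.
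5. Report the percentage change, its 95% confidence interval and the exact p-value. Give track, cell and culture counts in the legend, stating that the test used cultures.

A mixed model is a reasonable alternative if cell numbers are very uneven. It needs cells nested within cultures and a drug effect that can vary by culture, and will usually give a similar answer. Prism's nested t test doesn't preserve your pairing.

If 0.08 was already paired, report that speed fell in all four cultures but the interval still includes no change. If the claim is central, use the variability of the paired differences to plan a confirmatory set of fixed size, rather than adding cultures until p crosses 0.05. More cultures will help far more than more tracks.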